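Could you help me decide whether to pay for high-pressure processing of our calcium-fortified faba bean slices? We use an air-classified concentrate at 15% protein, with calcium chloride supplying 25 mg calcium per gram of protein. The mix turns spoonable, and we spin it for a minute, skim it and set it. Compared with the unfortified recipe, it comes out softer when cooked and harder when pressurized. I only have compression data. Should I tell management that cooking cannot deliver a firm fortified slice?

The mix turns spoonable before you spin it, which suggests that calcium has already formed a weak gel. Even a modulus of tens of pascals can hold air through a brief spin. Heat merges those bubbles into voids, while pressure shrinks them, so you could be paying for pressure to solve an air problem. More compression replicates would only reproduce the bias.

Prepare both recipes for both processes and work through this plan.

1. Measure the storage modulus, G′, and loss modulus, G″, before setting. A ratio G″/G′ below one warns of air retention.
2. Put the set gels on a roughened rheometer plate, find the linear range with a strain sweep, and compare G′ at 1 rad/s. Voids generally disturb this less than they disturb fracture.
3. Compress matching cores twice. Record hardness and cohesiveness, the second force area divided by the first.
4. Slice and photograph every treatment. Electron micrographs show too little area for this purpose.
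5. Compare all the results, because your decision rests mainly here. Falling hardness and cohesiveness with steady G′ and larger holes suggest defects. Falling hardness and G′ without holes suggest a weaker network. A rise in both supports reinforcement.
6. If the holes differ, degas before gently adding calcium, and remix gently after any centrifuging. This remedy is unvalidated, so confirm that the holes diminish and see whether hardness returns. Coarse protein aggregation may also cause softness.

Calcium chloride also lowers pH, so measure that and include a pH-matched control. Weigh any liquid released during setting as well. Losing a mass fraction s raises protein concentration from c to at most c/(1 − s), which could flatter the pressurized slices.

If degassing restores enough firmness, cooking remains an option. If slices without holes are still too soft, you have a much better case for pressure.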